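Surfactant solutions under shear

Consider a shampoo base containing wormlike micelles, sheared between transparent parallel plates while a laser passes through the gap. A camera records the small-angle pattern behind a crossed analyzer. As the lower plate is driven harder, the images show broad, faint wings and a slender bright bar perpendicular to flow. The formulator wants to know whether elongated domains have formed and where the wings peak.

Micellar solutions can produce real streaks, but so can plates and optics, even behind a crossed analyzer. Shape alone cannot distinguish them.

Begin by imaging the empty fixture with the same beam position, polarizers, exposure and gain. Most importantly, repeat at several lower-plate rotations, because each exposes different glass. How often instruments show this fault is not established, so test your own.

If a bar appears, clean the optics and measure again. Cover persistent artifacts with fixed sectors sized from the blanks, and treat those pixels as missing. Subtracting one background is unreliable when the bar varies with plate angle.

Then plot intensity against azimuth in a fixed band of q = (4π/λ)sin(θ/2) outside the beam stop, where λ is the wavelength and θ the scattering angle. Report only reproducible peaks that withstand small mask changes, call hidden ones unresolved, and state the control and masks in the caption.

A bar that is missing from every blank, survives cleaning and reloading, and follows shear reproducibly should remain unmasked. It supports elongated micron-scale domains, although alignment of the micelles themselves requires separate evidence.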